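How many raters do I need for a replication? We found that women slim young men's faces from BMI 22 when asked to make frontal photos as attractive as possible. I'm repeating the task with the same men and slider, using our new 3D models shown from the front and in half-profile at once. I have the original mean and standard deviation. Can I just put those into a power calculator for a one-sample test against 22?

That would power you for an effect that may be absent. Two-view 3D faces tend to be set heavier than photos, even with identical men, and this matters much more than who rates them. Add about 1.4 BMI units to your old mean before subtracting 22. You may have almost no slimming left to detect.

Keep a photo block as the replication and power it from your existing data. Have the same women adjust the models too, randomizing block order. The 1.4 is thinly supported, so check it against their average paired difference.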